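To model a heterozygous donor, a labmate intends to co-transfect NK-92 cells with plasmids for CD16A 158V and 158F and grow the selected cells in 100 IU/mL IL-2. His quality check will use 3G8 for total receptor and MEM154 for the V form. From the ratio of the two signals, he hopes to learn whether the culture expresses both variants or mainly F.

The ratio should not be used to make this call. Even NK-92 transfectants expressing only V stain dimly with MEM154 while being plainly positive with 3G8, and they are poorly resolved from F transfectants. He could therefore conclude that F dominates a culture with plenty of V. Dividing by the 3G8 signal is not a proven fix, and 3G8 itself binds V more strongly than F.

He should extract RNA, make cDNA, amplify the region covering position 158 and sequence it deeply. Counting the reads for each variant matters because co-transfected constructs can be expressed unequally. Sequencing the input plasmids would only confirm what he put in. He can trust the run when known-genotype samples give the right bases and nothing amplifies in the no-template and no-reverse-transcriptase controls.

Those counts describe transcripts, so he still needs 3G8 to show that CD16A reaches the surface, though it won't reveal which variant is there. He should drop the ratio and report the V and F read fractions together with the 3G8 result.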